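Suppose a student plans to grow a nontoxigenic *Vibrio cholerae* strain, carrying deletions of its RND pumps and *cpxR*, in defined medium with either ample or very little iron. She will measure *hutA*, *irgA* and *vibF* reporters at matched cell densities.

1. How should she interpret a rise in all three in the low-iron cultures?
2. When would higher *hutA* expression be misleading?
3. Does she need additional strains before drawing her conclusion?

1. She should read it as an iron limitation response. Iron is the variable she is changing, and several Fur targets would be responding together.
2. It misleads when *hutA* alone is used to compare an RND-deficient mutant with its parent in rich medium. There, the envelope stress regulator CpxR raises *hutA* while other Fur targets show no clear change.
3. No. Her strain already lacks *cpxR*, so CpxR cannot drive the increase. She should run the two media as planned and report a coordinated rise as a response to low iron.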